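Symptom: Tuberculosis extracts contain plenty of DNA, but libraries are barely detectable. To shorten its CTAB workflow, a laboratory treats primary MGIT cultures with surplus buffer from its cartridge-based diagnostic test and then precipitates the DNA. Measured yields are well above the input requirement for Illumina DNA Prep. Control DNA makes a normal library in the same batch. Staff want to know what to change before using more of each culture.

The likely cause is the buffer. Extracts made with Xpert sample buffer can fail library preparation whatever their apparent yield, and further purification with CTAB is not a dependable rescue. Test them by PCR for a mycobacterial target of approximately 600 bp, alongside a positive control. A missing band points to an unusable extract.

Do not conclude that all quick alkaline reagents are unsuitable. The argument that denatured DNA cannot be tagmented wrongly condemns GenoLyse, which can rival CTAB when followed by the clean-up below. Compatibility has to be established reagent by reagent.

1. Return to culture material that has never touched the buffer. Heat-inactivate it under your approved procedure, then wash with saline and digest foreign DNA with DNase.
2. Perform GenoLyse extraction, increasing the time at 95°C to ten minutes.
3. Pellet the debris at 21,000 × g for ten minutes and recover 190 µL of liquid.
4. Mix in 19 µL of 3 M sodium acetate and 1 mL of cold absolute ethanol, and leave the tube at −20°C for sixty minutes.
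5. Centrifuge at 4°C for ten minutes. Give the pellet a 70% ethanol wash, dry it and resuspend it in 20 µL of water.
6. Carry out a bead clean-up with 20 µL of AMPure XP, repeat the PCR, and take positive extracts into Illumina DNA Prep.

Do not discard an extract just for a poor A260/230 ratio or modest yield, as even about 10 ng can be enough. Look for libraries of a few to around fifteen ng/µL, with fragments of roughly 500–600 bp. After sequencing, expect about four-fifths of reads to map and a median depth near 100× from five million 150-base reads.

These expectations rest on little evidence, and a PCR band does not ensure success. Confirm the fix on several separate cultures, including low-yield ones, with CTAB extracts for comparison.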